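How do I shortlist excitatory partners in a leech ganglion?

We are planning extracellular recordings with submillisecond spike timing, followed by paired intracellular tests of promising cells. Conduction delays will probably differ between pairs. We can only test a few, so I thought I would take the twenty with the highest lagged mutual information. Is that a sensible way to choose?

Check whether those twenty are positively correlated. Mutual information can be high when one cell's spike predicts another's silence. In simulated spiking networks, such pairs crowd the top ranks and are mostly unconnected. Removing them improves recovery severalfold in sparsely firing, randomly wired models, though that needs checking for a ganglion.

Start with 1 ms cross-correlograms, looking for positive peaks at believable delays. Excitation can appear negative at the wrong lag, so try evaluating each pair at its own peak. Using binary bins at that lag, multiply the number of times both cells fire by the number of times neither does. Subtract the source-only count times the target-only count. A positive answer keeps the pair.

Raise the retained scores to the power that makes them least skewed. Then regress out the product of the source's average outgoing and target's average incoming scores, omitting their own pair.

If few leading pairs are negative, the sign filter will change little. Check the procedure on simulations resembling your recordings, and use it to choose your twenty once it passes.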